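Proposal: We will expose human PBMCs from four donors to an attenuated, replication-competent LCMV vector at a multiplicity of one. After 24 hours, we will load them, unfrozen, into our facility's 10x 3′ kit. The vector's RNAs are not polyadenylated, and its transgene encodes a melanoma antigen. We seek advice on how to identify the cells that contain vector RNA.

Review: Loss of fragile myeloid cells on thawing would be the usual concern, but these samples are never frozen. More consequential is that the target lacks the handle that the capture reagent was designed to grip. This invites the assumption that nothing will be recovered, yet a short primer can pair at sites other than its intended one, so its design doesn't tell us everything that it collects.

Here the reagent is oligo-dT and the missing handle is the poly(A) tail. Assuming failure could commit the applicants to months of needless primer development. With the unmodified 5′ kit, LCMV vector RNA is detectable in roughly a third of monocytes a day after exposure. Internal priming may be responsible, but that is unproven, and the 3′ kit sequences a different part of each cDNA. Success there is only a reasonable suspicion.

I recommend a pilot with one donor, splitting exposed and mock cells between the 3′ and 5′ kits, both with their supplied primers. Aim for at least 30,000 reads per cell. Add the NP, GP, L, Z and transgene coding sequences to the human reference as annotated genes, and align everything to it. If 3′ capture is adequate, it should give similar positive fractions, concentrated in monocytes and dendritic cells, with clean mocks. If it falls short, use the standard 5′ kit before commissioning any custom primer.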